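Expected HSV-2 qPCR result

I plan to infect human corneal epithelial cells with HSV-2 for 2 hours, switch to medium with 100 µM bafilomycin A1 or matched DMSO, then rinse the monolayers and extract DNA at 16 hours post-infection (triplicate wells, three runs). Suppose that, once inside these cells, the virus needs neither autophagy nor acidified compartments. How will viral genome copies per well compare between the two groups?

My first thought is that the groups should match, since the drug arrives after most entry and the virus needs neither process it is meant to block. If that prediction failed despite clean DMSO wells and qPCR standards, where would I look? Neither control tells me whether the treated cells survived to be rinsed.

That takes me back to the dose. Bafilomycin A1 blocks the V-ATPase at roughly 10 to 100 nM, so 100 µM is at least a thousand times higher. At micromolar levels it also disrupts mitochondria and ion gradients and can inhibit other ATPases. After 14 hours, covering most viral DNA synthesis, I think serious toxicity is likely. Injured cells will replicate less viral DNA, and detached cells will carry their genomes away in the rinse. Losing half the monolayer could alone halve the count.

I therefore expect fewer genome copies per well with bafilomycin, probably far fewer, through toxicity and cell loss, even though the virus needs neither autophagy nor acidification. I would check whether 100 nM was intended, titrate to a dose that blocks acidification while sparing viability, and measure a host gene alongside the viral target. At that dose I would expect similar counts.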